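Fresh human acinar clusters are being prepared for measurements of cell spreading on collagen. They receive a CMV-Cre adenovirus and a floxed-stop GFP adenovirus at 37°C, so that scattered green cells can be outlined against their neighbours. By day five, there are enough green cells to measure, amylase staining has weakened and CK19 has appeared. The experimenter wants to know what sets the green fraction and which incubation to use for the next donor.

A cell turns green if it receives both vectors and then makes enough Cre to remove the stop cassette. Call the probability of the first event D, and the probability of the second, given the first, R. Assuming equal survival and growth, the green fraction is approximately F = D × R.

D rises with dose and exposure time. R depends on the activity of the promoter driving Cre after delivery.

With an amylase promoter, these terms conflict. Warm acinar cells lose their identity, so prolonging exposure raises D while lowering R. Overnight transduction at 4°C, followed by washing and rewarming, is useful then because it protects R while allowing delivery.

Here Cre is driven by CMV, which stays active as the cells become duct-like. Weakening amylase therefore does not lower R, and F mainly follows D. Cooling has no promoter activity to rescue.

Transduce the next preparation at 37°C as before, using a stock volume of MOI × cell number ÷ infectious titre. Wash, culture and calculate F as green cells divided by nuclei, with a reporter-only well for background. Adjust the dose if the outlines are too crowded or sparse.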